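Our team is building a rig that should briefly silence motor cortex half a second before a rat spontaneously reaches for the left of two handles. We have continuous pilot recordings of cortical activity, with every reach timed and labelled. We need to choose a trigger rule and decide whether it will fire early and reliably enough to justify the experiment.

Evaluate triggers on past-only windows taken regularly throughout waiting, labelled left, right or nothing within several horizons. A trigger's reliability equals the pattern's occurrences followed by a left reach, divided by all its occurrences. Reach-aligned epochs delete the false alarms from that denominator, while slow relaxation creates apparent warning time.

Therefore keep natural frequencies, and proceed only if activity lowers held-out log loss for side and timing at your required lead. Set the threshold on these windows too. Any supporting aligned curve must beat matched dynamics with randomly gated reaches, because label permutation misses this selection.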